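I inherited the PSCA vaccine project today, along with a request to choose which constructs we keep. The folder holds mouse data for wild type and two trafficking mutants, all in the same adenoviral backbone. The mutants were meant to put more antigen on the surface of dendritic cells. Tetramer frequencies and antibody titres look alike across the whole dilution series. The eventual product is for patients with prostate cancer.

My first instinct is to cross off both mutants, but what did the dilutions actually change? Presumably they changed how many cells received vector. Each of those cells might still have been making more PSCA than it needed, leaving better trafficking nothing to add. That idea has little evidence behind it yet, but I can check whether the tie survives weaker delivery.

I'll order all three as mRNA in lipid nanoparticles and try wild type first, at 1.5 µg intramuscularly with a boost. I need it comfortably detectable and distinctly below the adenoviral response. Group size follows n ≈ 16(s/log10 F)², so a standard deviation s of 0.25 in log10 responses and a worthwhile fold gain F of two mean about eleven mice, plus extra for comparing two mutants.

Given the design goal, I also want each vector tested in dendritic cells from the same six human donors, with surface PSCA and viability read at 48 hours.

A repeatable winner that holds its own in adenovirus stays, pending folding and tumour protection checks. A mutant goes once these confidence intervals also rule out a doubling.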